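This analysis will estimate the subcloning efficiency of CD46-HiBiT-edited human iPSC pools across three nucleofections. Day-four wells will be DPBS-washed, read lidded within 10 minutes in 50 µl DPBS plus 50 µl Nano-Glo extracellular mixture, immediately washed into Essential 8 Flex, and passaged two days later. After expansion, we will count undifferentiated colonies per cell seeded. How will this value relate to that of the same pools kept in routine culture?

Live-cell luminescence protocols are generally built around robust, firmly attached lines that tolerate a spell in buffer and are often discarded afterwards. Reusing the wells requires that the cells stay attached and recover fully. Human iPSCs deserve a check on both counts, because their survival depends heavily on cell contacts and growth factors.

The first risk is that DPBS loosens the colonies. Without calcium and magnesium, cadherin and integrin contacts weaken, and fully dissociated iPSCs are prone to apoptosis. However, about ten minutes without a chelator or trituration is more likely to round up colony edges than to produce single cells. Some cells may leave with the wash, but contacts reform once medium returns, and the lid limits evaporation. DPBS containing calcium and magnesium would reduce even this loss.

The second risk is injury from the detection mixture and the interruption in feeding. The extracellular reagent is nonlytic, and LgBiT binds the tag at the cell surface. Furimazine and its solvent can stress cells during prolonged exposure, but here contact is brief and ends with a wash. By day four, the cells should also be past the worst of nucleofection injury.

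To alter the final number, either stress would have to leave a lasting defect or kill so many cells that an unusually hardy subpopulation took over. Neither is likely after one short exposure. Two days of recovery, a passage and an expansion all precede the measurement, and the denominator is the number of cells seeded afterwards. Modest losses during the read therefore delay expansion without lowering colonies per cell seeded.

The subcloning efficiency should be about the same as that of the same pools kept in routine culture. Its absolute value will depend mainly on dissociation, matrix, seeding density and survival supplements at the subcloning step.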